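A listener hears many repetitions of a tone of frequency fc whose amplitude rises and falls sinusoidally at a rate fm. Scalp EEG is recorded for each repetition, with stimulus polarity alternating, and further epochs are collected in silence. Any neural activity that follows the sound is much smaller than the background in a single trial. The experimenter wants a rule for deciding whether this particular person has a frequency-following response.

Begin with the sound. For modulation depth m,

[1 + m cos(2πfm t)] cos(2πfc t) = cos(2πfc t) + (m/2) cos[2π(fc − fm)t] + (m/2) cos[2π(fc + fm)t].

The ear thus receives a carrier and two sidebands, and phase locking to any of them is a frequency-following response. Even at full depth, each sideband has only half the carrier's amplitude. The scalp signal need not preserve that order, however. It sums several neural generators, which may cancel at one frequency and reinforce at another. A healthy listener can have a detectable sideband without a detectable carrier, and a test at fc alone misses that person.

The rule must therefore start by listing all three frequencies in advance. Remove any that coincide with mains harmonics, leaving K targets. Treat the envelope response at fm separately.

Averaging in time preserves phase-locked activity while reducing noise. Reversing polarity inverts all three components, so subtract the polarity averages to retain them. This also separates them from envelope harmonics when fc is a multiple of fm. Transform an unpadded window containing whole cycles of every target, so that each occupies one bin.

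A noise bin has independent sine and cosine parts, giving its power two degrees of freedom. Target power divided by the mean of M neighbors therefore follows F(2, 2M) under locally flat noise, provided those neighbors exclude mains harmonics and other responses. Allowing each target an error rate of 0.05/K gives the cutoff

M[(K/0.05)^(1/M) − 1].

For every listener, declare a response if any target exceeds this, and name the target. Estimate false positives by applying the full rule to equally many silent epochs. Since leakage shares all three frequencies, also record with the earphone tube clamped.

If nothing passes, review noise and trial count and report "not detected," without inferring impairment. The gain from sidebands is probably modest and is poorly established, so tally your own sideband-only cases.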